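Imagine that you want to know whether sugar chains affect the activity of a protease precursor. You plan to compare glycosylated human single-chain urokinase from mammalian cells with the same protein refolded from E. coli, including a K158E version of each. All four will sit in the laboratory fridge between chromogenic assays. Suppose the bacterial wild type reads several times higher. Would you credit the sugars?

Before you do, ask how old each tube is. Leave the refolded wild type at 4 °C for a month with no inhibitor, and its activity climbs about tenfold. That alone could produce your difference. Even refolded K158E, which plasmin struggles to activate, gives slightly higher readings with age. The precursor does so little that a sprinkling of two-chain enzyme can outshine it.

We can't assume that glycosylated protein behaves the same way, so treat all four alike and look. Put them away in 10 mM benzamidine. When you are ready to measure, run a size-exclusion column to get rid of that inhibitor, and go straight to the cuvette.

This is a practical routine, though its protective effect is of uncertain size. Test it by measuring each batch new and again after storage, equally concentrated and uninhibited. Repeat independently several times, subtract blanks, and scale to a two-chain standard. If the climb outruns your scatter, storage is padding the result.

Then put four upper limits in your table, and don't credit the sugars on a gap between limits.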